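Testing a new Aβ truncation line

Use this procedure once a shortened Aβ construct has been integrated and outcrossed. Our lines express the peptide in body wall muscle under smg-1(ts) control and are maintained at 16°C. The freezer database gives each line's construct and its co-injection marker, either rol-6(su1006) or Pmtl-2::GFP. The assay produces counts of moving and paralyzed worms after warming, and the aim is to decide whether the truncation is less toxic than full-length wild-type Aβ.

Most people first reach for whichever full-length strain is already growing. That is safe only if it shares the new line's marker and background. For a given construct, Rollers take longer to paralyze than worms marked with intestinal GFP, even though their movement looks worse at the outset. A mismatched control can create apparent protection or hide the real thing.

1. Choose a full-length wild-type Aβ reference with the same marker and smg-1 background. This is the decisive step. A marker-only strain has no Aβ paralysis curve to compare against.
2. Pilot each marker by raising synchronized third-stage larvae from 16°C to 25°C. Score at two-hour intervals, beginning between hours 12 and 18. Begin early with GFP lines, whose onset a Roller timetable may miss.
3. Score three populations, with more than 100 worms altogether, for each genotype. Perform the assay at least three times, because timing varies between days.
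4. Graph the unparalyzed fraction and read T50, where it crosses one half. Subtract the reference T50 from the truncation T50 within each run to keep daily variation out of the estimate.
5. When both markers are present, record Roller T50 minus GFP T50 for the same construct. Expect a value above zero. Never apply it to other lines, since the pattern rests on a few integrants from one laboratory and may partly reflect insertion site or copy number.
6. Immunoblot at about 24 hours after the shift. Total the monomer and oligomer signal in the entire lane and divide by the loading signal, because making less peptide can pass for lower toxicity.
7. If available, test an independent pair with the other marker. A real truncation effect should retain its sign.

Treated and untreated worms of one strain already share a marker. Do not extend the expected Roller lag to other markers, thrashing assays, or constitutive or neuronal models.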